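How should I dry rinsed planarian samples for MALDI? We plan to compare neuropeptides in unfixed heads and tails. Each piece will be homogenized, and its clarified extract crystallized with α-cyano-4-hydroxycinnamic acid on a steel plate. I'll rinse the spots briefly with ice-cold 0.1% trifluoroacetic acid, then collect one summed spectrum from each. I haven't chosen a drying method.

Best answer: People often fear washing the peptides away, but yours are held in matrix crystals that barely dissolve in cold, acidified water. Drying delicate material after a rinse raises another question, since evaporating liquid can pull a soft, porous framework apart. That is probably why planarian sections crack under nitrogen or in a desiccator, and why imaging them calls for supercritical CO₂ drying directly from isopropanol.

For that to do harm, there must be tissue to tear and an arrangement to lose. Your samples are extracts, and the only spatial information is which spot came from which piece. Ordinary drying is therefore right. Draw off the rinse after a few seconds, let the plate dry in air or under gentle nitrogen, and collect your spectra.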